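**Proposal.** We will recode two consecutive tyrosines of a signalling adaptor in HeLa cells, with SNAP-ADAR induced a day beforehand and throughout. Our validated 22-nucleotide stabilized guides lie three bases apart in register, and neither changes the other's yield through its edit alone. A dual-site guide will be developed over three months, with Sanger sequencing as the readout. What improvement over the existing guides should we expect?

**Review.** One might fear too little time for enzyme expression, but a day's induction, maintained afterwards, covers that.

More important is the premise that two tools with a common foothold must be merged. Tools obstruct each other only while they hold on. Those that make an enduring change during a short contact can work in succession, even if they are themselves long-lived.

Your guides probably make such short contacts. Counting on relief from competition would overstate the new guide's benefit, and could waste three months. Whether it would do better for other reasons is unknown.

Although support is limited, overlapping SNAP-ADAR guides appear to edit and leave, so expect the existing pair to give roughly their separate yields. Co-transfect them first, at 2 pmol each in 150 µL. Compare with each guide plus a distant recruiting partner at the same total dose, and fund the redesign only if there is a loss peculiar to the overlapping pair.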